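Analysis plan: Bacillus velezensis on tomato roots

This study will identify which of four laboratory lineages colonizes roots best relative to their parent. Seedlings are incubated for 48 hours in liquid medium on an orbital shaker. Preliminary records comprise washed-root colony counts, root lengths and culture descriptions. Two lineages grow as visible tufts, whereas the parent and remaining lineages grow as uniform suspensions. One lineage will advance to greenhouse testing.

Tufted growth in only some lineages means that washing may remove unequal shares of their root populations. Thick biofilms can largely slough away, making a heavy colonizer appear ordinary.

All roots will therefore receive exactly two slow dips, regardless of remaining tufts. Dedicated seedlings will be imaged before and after dipping.

Two endpoints will each use at least six seedlings per strain. Direct colonization will be measured at 48 hours. Recolonization will be measured on an initially sterile seedling shaken for 48 hours at 90 rpm in fresh medium, with one dipped, colonized seedling as its sole inoculum.

Following microscopically verified dispersal, colony-forming units per millimeter will be calculated as colonies × dilution factor × suspension volume ÷ (plated volume × root length). Mean log values will be ranked for each endpoint.

A leader on both will advance. Where rankings diverge and images show substantial shedding, recolonization will take priority and direct counts will be reported as lower bounds. No correction factor will be applied, because none is established.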